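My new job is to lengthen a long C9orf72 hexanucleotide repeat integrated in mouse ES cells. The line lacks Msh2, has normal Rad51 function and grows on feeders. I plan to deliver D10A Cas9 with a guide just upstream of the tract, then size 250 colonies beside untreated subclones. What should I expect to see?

Losing Msh2 is the obvious worry, but large gains at this repeat do without it and depend on Rad51, which our line has.

I'm also counting on a nick to lengthen a repeat, and that outcome varies with the motif, for unexplained reasons. At FXN, nicking can yield nothing, whereas a wild-type Cas9 break expands a few percent of clones. To run into that problem, though, I'd have to be carrying the method over to another motif. Mine is C9orf72, where nicking works and cutting often brings contractions and deletions.

I'll keep the nickase and expect some expanded clones, with gains probably outnumbering losses. Results differ among labs, so the planned PCR screen will be my check on the yield, followed by the usual long-read confirmation.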